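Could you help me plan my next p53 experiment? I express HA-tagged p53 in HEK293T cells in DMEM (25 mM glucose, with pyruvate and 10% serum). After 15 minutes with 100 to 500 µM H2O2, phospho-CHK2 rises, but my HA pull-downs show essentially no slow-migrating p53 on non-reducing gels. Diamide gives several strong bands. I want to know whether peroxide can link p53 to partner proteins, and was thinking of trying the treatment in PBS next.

Change the medium the cells grow in first. After culture in 25 mM glucose, a peroxide bolus can activate CHK2 yet leave almost no p53 complexes. After low-glucose culture, expect something near your diamide signal. Using PBS for the exposure removes serum and pyruvate but does not bring the bands back. The obstacle is probably inside the cell, where glucose supplies NADPH to the thioredoxin and glutathione systems.

1. Move cells into DMEM containing 5.6 mM glucose, 10% fetal bovine serum and 2 mM glutamine. The required lead time is unknown, so compare an overnight switch with one made several days ahead.
2. Carry your present cultures alongside. Leave a dish untreated in each medium to expose any oxidation from the lower glucose alone.
3. Apply your peroxide series in the medium each set grew in, with 200 µM diamide as the positive control. Keep harvesting early, since diamide complexes peak at around 15 minutes and are mostly gone in an hour.
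4. Incubate the intact cells for five minutes at 37°C in PBS with 100 mM N-ethylmaleimide, then lyse in buffer with 100 mM iodoacetamide.
5. Do the HA pull-down and load each sample with and without reductant. You want distinct high-mass bands that return to monomer when reduced.
6. If only diamide works, recheck phospho-CHK2 in the adapted cells. Then try glucose oxidase for a continuous supply of peroxide, expecting a fainter signal than diamide gives. Auranofin, which inhibits thioredoxin reductase, can also uncover complexes, although in a different pattern.

This advice rests on a small amount of blot evidence with overexpressed, tagged p53, and the NADPH mechanism is an inference. Your parallel cultures are the check on whether glucose matters in your hands. State its concentration with whatever you find.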